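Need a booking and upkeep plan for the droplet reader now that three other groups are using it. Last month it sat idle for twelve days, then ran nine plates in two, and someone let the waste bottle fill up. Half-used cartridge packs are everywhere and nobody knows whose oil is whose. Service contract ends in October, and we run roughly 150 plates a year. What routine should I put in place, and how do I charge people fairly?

Put one person and a deputy in charge, buy consumables centrally, and charge by use. At three plates a week you have plenty of capacity, so a shared calendar with half-day slots will do. Have people book before making droplets, cap each group at two plates a day unless slots are free the day before, and require training.

Every user should check oil and waste before and after running, then log their group, wells and any errors. Each week, the owner should check stock, wipe down and back up data. Prime after a week or so idle, following your manual, and run a known control monthly, investigating if accepted droplets fall below 10,000 per well.

Pool the in-date cartridges and oil, credit their owners, and discard anything doubtful. Keep one dated pack open at a time, with probe and EvaGreen generation oils clearly separated.

Bill quarterly, charging consumables per eight wells, since a partly used cartridge is spent, plus about 10% for priming and waste. Add a plate fee equal to the annual service cost divided by 150, so a $9,000 contract would mean $60, including for your own group. Have finance approve the rates.

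With four groups depending on it, I would renew the contract. Get the quote now, and book any included maintenance visit before October so faults are fixed under cover.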